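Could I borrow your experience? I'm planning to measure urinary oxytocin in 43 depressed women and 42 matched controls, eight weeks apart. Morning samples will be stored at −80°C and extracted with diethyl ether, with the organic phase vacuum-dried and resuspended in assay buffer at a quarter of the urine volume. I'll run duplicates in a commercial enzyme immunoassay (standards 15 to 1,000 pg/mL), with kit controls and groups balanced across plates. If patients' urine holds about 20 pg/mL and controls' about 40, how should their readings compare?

With complete recovery, fourfold concentration would turn 20 and 40 pg/mL into about 80 and 160 pg/mL, comfortably within the standards. However, kit controls normally enter directly at the plate, so they could pass even if extraction delivered no oxytocin.

Losses during drying and resuspension are one possibility, but these are usually partial. Even losing half would leave readings of 40 and 80 pg/mL and preserve the ratio.

The ether partition is much more serious. Oxytocin is a polar peptide of about 1,000 daltons, with many hydrogen-bonding groups and very little affinity for diethyl ether. Ether recovers steroids well, but leaves oxytocin in the aqueous layer, which this plan discards. Merely reaching the 15 pg/mL standard would require about 9% recovery for controls and 19% for patients. A rough expectation is 1% or less, largely through carried-over water.

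Both groups should therefore read near blank or below the lowest standard at both visits, hiding the true twofold difference. Any measurable values would more likely reflect extract interference than oxytocin. The ether step should be replaced with C18 or polymeric solid-phase extraction: load acidified urine, wash, elute with aqueous acetonitrile, dry and resuspend. Before study samples are thawed, pooled urine spiked before extraction should be used to check recovery and dilution parallelism. Readings should then approach 80 and 160 pg/mL, reduced by the measured losses, and can be divided by four and normalised to creatinine.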